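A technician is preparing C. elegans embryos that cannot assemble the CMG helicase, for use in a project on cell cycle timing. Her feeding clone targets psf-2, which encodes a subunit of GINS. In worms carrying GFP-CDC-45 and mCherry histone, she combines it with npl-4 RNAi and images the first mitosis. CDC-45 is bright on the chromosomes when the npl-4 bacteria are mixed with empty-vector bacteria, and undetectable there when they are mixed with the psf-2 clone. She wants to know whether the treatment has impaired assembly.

CMG appears on mitotic chromosomes only if it was assembled in S phase and remained there afterward. The interpretation follows from those two requirements.

First, normal embryos unload CMG when replication ends. Depleting NPL-4 prevents this, so the mitotic signal reflects the amount assembled multiplied by the fraction retained.

Second, a low product does not ordinarily reveal which term fell. Losing an activator such as SLD-2 allows GINS recruitment but leaves little CMG at mitosis, possibly because inactive complexes are unstable. For a protein of unknown role, one would therefore film the chromosomes just after meiosis II and ask whether GINS is absent or persistent while decondensation is delayed.

Third, the target here is part of GINS, and CMG consists of CDC-45, MCM-2-7 and GINS. Removing PSF-2 removes a building block of the helicase. There is no complete but inactive CMG lacking GINS to be mistaken for a complex that never formed. The ambiguity does not arise, and the mitotic assay answers her question.

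She can therefore finish the analysis in the usual way.

1. Use embryos at the same mitotic stage, imaged with the same settings and fed the same proportion of npl-4 bacteria.
2. Outline the chromosomes in the histone channel.
3. Subtract camera background, then divide mean GFP intensity on the chromosomes by mean intensity in the adjacent region. A ratio near one means no detectable enrichment.
4. Confirm that the empty-vector mixture gives clear enrichment, showing that the diluted npl-4 RNAi still blocks unloading.
5. Compare ratios across embryos from several mothers, checking that soluble GFP-CDC-45 remains visible.

Consistent loss of enrichment with the psf-2 clone means that CMG assembly is impaired, although a small amount could remain below detection. She can proceed with her timing project without filming meiotic exit.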